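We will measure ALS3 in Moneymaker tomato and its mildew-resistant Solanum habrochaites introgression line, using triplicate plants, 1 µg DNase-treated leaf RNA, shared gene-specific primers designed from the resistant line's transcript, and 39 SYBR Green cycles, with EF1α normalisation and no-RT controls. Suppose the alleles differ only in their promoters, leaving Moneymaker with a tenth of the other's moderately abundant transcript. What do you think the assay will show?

Let's start with whether the primers see both alleles equally. They were designed from the resistant line, and mismatches in Moneymaker could make its transcript look scarce or absent. But we have specified that only the promoters differ, so the primer sites and amplicon are identical. That leaves no mismatch to bias amplification.

Next we can check whether a tenth is still enough to measure. A microgram of leaf RNA contains roughly ten billion mRNA molecules. If we take moderate abundance as one in ten thousand, we have about a million ALS3 transcripts. Allowing for incomplete reverse transcription and using a few percent of the cDNA, we get roughly 10,000 copies per well for the resistant line and 1,000 for Moneymaker. Both are far above the handful at which detection becomes erratic.

Do we saturate in 39 cycles? We need roughly ten billion to a hundred billion amplicons to cross threshold, which puts these samples in the low to upper twenties. Both will then plateau, so their final fluorescence or gel bands could look alike. We read the threshold crossing during exponential growth, however, so the later plateau costs us nothing.

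We should therefore see clean amplification in both genotypes, with matching melt peaks and Moneymaker about 3.3 cycles later after EF1α normalisation, or about 3.6 at 90% efficiency. The no-RT controls should be negative or very late. The assay will show ALS3 expressed in Moneymaker at about a tenth of the resistant line's level.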